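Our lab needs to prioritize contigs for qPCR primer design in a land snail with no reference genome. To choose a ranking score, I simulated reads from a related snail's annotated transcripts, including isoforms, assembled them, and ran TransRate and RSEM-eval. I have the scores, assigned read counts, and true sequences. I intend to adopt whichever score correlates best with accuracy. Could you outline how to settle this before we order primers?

Your choice could hinge on redundant contigs. Both tools allocate shared reads probabilistically, so an accurate contig inside a longer one may receive none and get a bottom score. Alignment accuracy ignores redundancy. A single correlation can therefore favor a tool that is worse at grading the read-supported contigs you would use for primers.

1. Pair contigs with true transcripts by reciprocal best alignment. Compute F = 2PR/(P + R), with P as correct bases over contig length and R as correct bases over transcript length. Tally unmatched contigs separately, as they are not necessarily wrong.

2. Plot each score against F, looking for bottom scores that stretch into high accuracy.

3. Flag TransRate's minimum value. For RSEM-eval, start with impact scores at or below zero and check that rule against your read counts. Clamp scores only in plots.

4. Verify that accurate flagged contigs have almost no reads and sit within other contigs. Some bottom scores may mark true misassemblies.

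5. Compute both Spearman correlations over all matched contigs, with average ranks for ties.

6. Exclude every contig flagged by either tool and recompute both on the identical remaining rows. This is the crucial step, because even a large lead can vanish or reverse. If few are flagged, expect little change.

7. Tabulate the analyses together, each with its contig count, correlations, and their difference with a paired bootstrap interval. Include the flagging rules and each tool's flagged count. Never show only the filtered result, which selects on the scores under test.

If both analyses favor one tool, adopt it. Otherwise, record that the ranking depends on bottom-scored contigs: the full analysis describes the scores as delivered, and the filtered one describes grading among supported contigs. Evidence that either tool is generally better is thin, so run this with the assembler you will use for your snail.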